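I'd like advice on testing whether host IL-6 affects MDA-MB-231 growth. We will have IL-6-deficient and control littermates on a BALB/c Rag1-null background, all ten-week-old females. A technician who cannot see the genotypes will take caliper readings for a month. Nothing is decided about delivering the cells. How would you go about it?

Observer bias is the first worry with calipers, but your blinded technician deals with that.

Delivery matters more than it seems, because it selects the tissue through which a body-wide change gets measured. One tissue may make up for a missing signal while another cannot. If your cells land where host IL-6 is superfluous, the genotypes will look alike, and you could dismiss a cytokine that helps tumors elsewhere.

For IL-6 that is conjecture, but site does affect which host differences this line reveals. Strain background can be apparent only beneath the skin, and loss of stromal integrin α11 only in the mammary fat pad.

I would use both. Assign mice of each genotype at random to flank or fourth fat pad, and inject 2.5 million cells in 100 µL PBS from one preparation, without Matrigel if they will take. Let a pilot set the numbers. Compare log volumes at about three weeks, asking directly whether the genotype effect differs between sites. If one site shows nothing, report that as a finding about that site at your dose and time.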